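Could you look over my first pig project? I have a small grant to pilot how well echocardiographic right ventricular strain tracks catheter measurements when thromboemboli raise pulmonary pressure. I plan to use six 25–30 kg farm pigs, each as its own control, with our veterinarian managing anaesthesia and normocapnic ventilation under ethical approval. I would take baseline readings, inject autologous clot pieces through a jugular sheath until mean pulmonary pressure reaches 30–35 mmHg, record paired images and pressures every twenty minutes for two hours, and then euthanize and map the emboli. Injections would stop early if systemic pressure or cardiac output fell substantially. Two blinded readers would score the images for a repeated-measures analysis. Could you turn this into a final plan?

Your model should deliver the pressure load you need. Titrated clots can raise mean pulmonary pressure to your target, normocapnia removes an important confounder, and your stopping rule limits the danger of collapse. Six pigs serving as their own controls is reasonable for a pilot, and some pressure recovery over two hours would do no harm because each image has its own catheter reading.

My main concern is whether you can obtain the images. Longitudinal strain requires the right ventricular free wall to stay visible from base to apex throughout the beat, normally in an apical four-chamber view. A pig's keel-shaped chest, narrow rib spaces and apex behind the sternum often make that view foreshortened or unobtainable, especially during ventilation. Your relatively small animals may image adequately, but you risk finishing with excellent pressure traces and untrackable loops, which blinded readers cannot rescue. A transoesophageal probe is no guarantee either, since airway and lung can intervene.

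There is also a risk that pressure stays fairly flat after embolization. You would then have one baseline and a cluster of similar readings, showing that strain changes but saying little about how closely it follows pressure.

Keep your protocol, with changes to how and when you image. Before injecting any clot in the first pig, record loops during brief end-expiratory pauses and confirm that your software tracks all three free-wall segments. Have approval in place for your veterinarian to make a small subxiphoid window, leaving the pericardium intact, if tracking fails, and use the successful approach from baseline onward in all six. Then give the clots in increments, taking paired readings after each rise of about 5 mmHg until you reach 30–35 mmHg or your stopping rule applies. Follow with the two-hour recording, embolus mapping and blinded repeated-measures analysis as you intended.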